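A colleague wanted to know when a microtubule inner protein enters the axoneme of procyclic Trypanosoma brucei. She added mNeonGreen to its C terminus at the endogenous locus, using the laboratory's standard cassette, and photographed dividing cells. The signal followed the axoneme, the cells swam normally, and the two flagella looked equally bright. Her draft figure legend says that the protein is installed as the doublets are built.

Make an N-terminal mNeonGreen line that keeps the native 3′ untranslated region (UTR) before using that legend. In T. brucei, C-terminal tagging can erase a late protein's enrichment in the old flagellum while leaving it correctly placed on the axoneme. Replacement of the regulatory 3′ UTR or disturbed protein interactions may be responsible. Normal swimming is little reassurance, because most microtubule inner proteins can be deleted individually without slowing the cell.

In both lines, choose cells with two kinetoplasts and one nucleus. Divide the background-subtracted intensity per micrometre of the new, posterior flagellum by that of the old one, and plot this against new flagellum length. Ratios near one in both lines support her legend. If only the N-terminal fusion favours the old flagellum, suspect late addition and check with an antibody in wild-type cells, since either tag can interfere.

This artefact is known qualitatively from just two related proteins, so her reading may prove right. For now, the legend should say that the fusion enters growing axonemes and that the native protein could arrive later.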